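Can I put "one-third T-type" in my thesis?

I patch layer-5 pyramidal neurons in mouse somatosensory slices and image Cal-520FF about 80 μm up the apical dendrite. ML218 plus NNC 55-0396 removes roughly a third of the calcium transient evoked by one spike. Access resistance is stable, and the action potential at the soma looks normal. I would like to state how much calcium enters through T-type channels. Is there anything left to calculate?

Best answer: The standard calculation is 1 − drug/control, but it assumes an unchanged dendritic spike, which your somatic electrode cannot confirm. In these dendrites, your cocktail can lower the spike, so other calcium channels should open less too. Your reduction therefore doesn't establish substantial T-type influx.

Labs disagree on such effects, so check at your own 80 μm site. Load JPW1114 for 30 minutes, repatch without dye and image at 20 kHz with identical drug delivery. Correct bleaching, average about four trials, and compare spike height and width across 8–10 cells.

If the spike shrinks, write that the drugs reduced both spike and calcium, leaving the T-type share unresolved, and try a chemically unrelated blocker. Until you have voltage data, write "drug-sensitive fraction" and say that spike changes may contribute.

Check any other blocker likewise. N-type block can actually raise calcium, because lost BK potassium channel activation widens the spike. In that case, apply 1 μM iberiotoxin first, add the blocker, and calculate 1 − both/iberiotoxin.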